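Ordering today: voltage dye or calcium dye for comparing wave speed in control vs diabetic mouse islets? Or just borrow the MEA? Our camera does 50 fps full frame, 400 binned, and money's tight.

Order the calcium dye. I'd get Cal-520 AM, or Fluo-4 AM if it is much cheaper. Islet calcium waves travel at roughly 50 to 200 µm/s, so they take about a second or more to cross an islet, and your camera is already fast enough at full frame.

Voltage dyes give much smaller signals and are only worth it if electrical timing itself is the question. A standard MEA has electrodes 100 to 200 µm apart, leaving one or two per islet, so borrow it for speed only if it is a high-density model.

For the first run, I'd do the following:

- Rest the islets overnight, then load with about 5 µM dye and 0.02 to 0.04% Pluronic F-127 for 45 to 60 minutes in buffer containing 3 mM glucose. Add Pluronic and dry DMSO to today's order if you have none, and freeze the dye in single-use aliquots.
- Let the islets attach to coated glass and perfuse at 35 to 37 °C. Record a baseline, step to 11 mM glucose, and allow 10 to 15 minutes for steady oscillations.
- Image with a 10x or 20x objective at 10 to 20 fps for about 10 minutes, using the dimmest light that works. Extend this for slow oscillators, and finish with 30 mM KCl to confirm that silent regions can respond.
- Fit half-rise time against position to get speed, using several waves per islet. Aim for five to ten islets from each of about five mice per group, with the mouse as your statistical unit.

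Match islet size and culture time between groups, since diabetic islets can partly recover in culture. The dye mainly loads the outer cell layers, so keep the focal depth consistent too.

Diabetic islets may have fragmented waves or none, so also report the fraction of islets with waves and the area each wave recruits. Speed alone would select the healthiest ones and could hide your biggest effect. Averaging over large regions may also make fragmented waves look faster, so check that any speed difference holds with cell-sized regions.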